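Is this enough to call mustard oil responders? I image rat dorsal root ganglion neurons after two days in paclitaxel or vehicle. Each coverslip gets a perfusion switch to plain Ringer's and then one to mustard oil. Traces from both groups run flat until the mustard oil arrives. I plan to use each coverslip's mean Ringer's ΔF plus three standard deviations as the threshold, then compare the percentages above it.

Yes, that rule suits these recordings. It would fail if paclitaxel had made neurons fire when the control solution arrived. Those transients would push the threshold up and conceal mustard oil responses, and you would need a fixed upper limit plus a separate tally of control responders. Your traces stay flat through the Ringer's switch in both groups, so there are no such transients to distort the estimate. Calculate mean + 3 SD for each coverslip, count the cells exceeding it during mustard oil, and compare as planned.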